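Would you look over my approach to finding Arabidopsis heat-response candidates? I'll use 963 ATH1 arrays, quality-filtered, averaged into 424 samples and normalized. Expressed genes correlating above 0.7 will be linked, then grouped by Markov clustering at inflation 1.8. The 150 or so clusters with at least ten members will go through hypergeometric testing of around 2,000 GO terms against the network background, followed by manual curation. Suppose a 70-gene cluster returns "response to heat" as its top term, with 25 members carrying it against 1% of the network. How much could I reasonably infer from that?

Let's start with what chance would give us. At a 1% background, we expect 0.7 heat-annotated genes in a cluster of 70. We have 25, about a 36-fold enrichment, with a hypergeometric probability of roughly 10^-31 or smaller.

Now, we did search widely, so could arbitrary gene groups look this good somewhere? With 150 clusters and 2,000 terms, we have about 300,000 tests, and the best random result should be around 10^-5 or 10^-6. Even after Bonferroni correction, we are left at roughly 10^-26. Overlap among GO terms only makes that correction conservative, and since we clustered without using the annotations, we haven't built the answer in. The search matters for marginal clusters, but it cannot explain this one.

Next, are those 25 really separate observations? Heat shock proteins come in families, and close paralogues can cross-hybridize on ATH1. But suppose we collapse them to just ten independent genes in a cluster of 55. We still get roughly 10^-10, which survives correction. Redundancy would have to be extreme to erase the signal, and heat-induced genes span several unrelated families.

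So we can reasonably infer that we have a real coexpression module associated with the heat response, most likely the heat shock factor and chaperone programme. The other 45 genes are good candidates, particularly those strongly connected to the annotated core. We haven't shown that each is needed for thermotolerance, or that the module responds only to heat, since other protein-damaging stresses induce the same programme. To build our shortlist, we can rank the 45 by connectivity, induction in the heat-treated samples and promoter heat shock elements, then test mutants of the best.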